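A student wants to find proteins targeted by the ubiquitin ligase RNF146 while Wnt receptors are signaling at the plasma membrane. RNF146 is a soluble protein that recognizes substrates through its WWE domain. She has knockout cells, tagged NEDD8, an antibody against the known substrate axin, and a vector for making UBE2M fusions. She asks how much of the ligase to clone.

Most people would delete only the RING, and the origin of the signal supports that choice. A protein is recovered when the fusion binds it and UBE2M transfers NEDD8 onto it. Yield therefore requires both binding and transfer. Retaining native sequence preserves binding. Retaining a multipass membrane region can compromise transfer, which is why membrane ligases need a panel of shorter fragments. RNF146 is soluble, so that conflict does not arise. She should build the ordinary RING deletion, confirm overall labeling and axin modification, and proceed to purification.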